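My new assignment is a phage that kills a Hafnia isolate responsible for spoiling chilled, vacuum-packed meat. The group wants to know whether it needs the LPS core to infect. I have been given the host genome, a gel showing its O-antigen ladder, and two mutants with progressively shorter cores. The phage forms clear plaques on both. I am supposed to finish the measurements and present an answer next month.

What else did those mutants lose? O-antigen hangs from the core, so it went too. A newly uncovered protein could be letting phage in, even if the original isolate can be infected only through a core sugar. I don't know that this happens in Hafnia, but these plates cannot exclude it.

Above all, I need a mutant that lacks a core side branch and stays smooth. Typhimurium workers use ΔwaaB. I must find a suitable gene for this core, delete it, complement it and check for an undiminished ladder on a silver-stained gel.

I will divide its titre by the parent's. Titres on the short-core mutants get divided by the titre on a waaL knockout, which is equally rough.

I also want binding data for everything, clear plaques or not. After 20 minutes at 0.01 phage per cell, I will calculate 1 − (supernatant titre / cell-free control titre).

If the smooth mutant resists until complemented, I can report that its missing sugar is required. If it stays sensitive, I must leave the main chain an open question.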